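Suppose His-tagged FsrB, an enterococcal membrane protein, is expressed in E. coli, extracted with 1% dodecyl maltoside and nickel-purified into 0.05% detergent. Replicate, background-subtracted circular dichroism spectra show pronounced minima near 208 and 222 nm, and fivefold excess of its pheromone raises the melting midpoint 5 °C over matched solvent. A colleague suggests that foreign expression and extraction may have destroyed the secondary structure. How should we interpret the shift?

If I follow one FsrB molecule, I am first threaded into the E. coli inner membrane, where the lipids differ from those at home but still favour my hydrophobic helices. During extraction, dodecyl maltoside replaces most of those lipids with a mild detergent belt. On the nickel column and through the subsequent waits, 0.05% detergent is roughly five times the critical micelle concentration, so I stay covered.

Could I have lost my secondary structure along the way? For that to explain the result, most of my neighbours and I would have to be disordered, giving a minimum near 200 nm and little signal at 222 nm. Instead, we show pronounced minima at 208 and 222 nm in the very preparation being tested. We are substantially helical, and we have structure to lose on heating. Helices alone do not prove native packing, but a ligand-sensitive melt is encouraging on that point too.

Next the pheromone arrives. Could its own signal mimic my stabilisation? Even at fivefold excess, this short peptide contributes far fewer residues than I do, and a constant or gently sloping background would barely move my midpoint. Its solvent is already matched.

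I would therefore read the 5 °C shift as evidence that the pheromone interacts with and stabilises folded, helical FsrB in detergent, most likely by direct binding. The spectra contradict the colleague's suggestion. Since such melts are often irreversible, I would report an apparent midpoint shift, without deriving an affinity or claiming catalytic activity from it.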